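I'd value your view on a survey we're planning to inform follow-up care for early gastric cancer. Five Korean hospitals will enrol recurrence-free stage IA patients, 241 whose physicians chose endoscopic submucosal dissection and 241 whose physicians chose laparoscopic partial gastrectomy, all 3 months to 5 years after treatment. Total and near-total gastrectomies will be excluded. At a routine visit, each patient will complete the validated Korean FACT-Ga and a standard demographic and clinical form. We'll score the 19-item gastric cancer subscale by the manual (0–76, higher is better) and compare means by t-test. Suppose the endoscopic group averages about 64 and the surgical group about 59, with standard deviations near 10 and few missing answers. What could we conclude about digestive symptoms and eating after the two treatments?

Your five-point gap would have a standard error of about 0.9, giving a 95% confidence interval of roughly 3 to 7 points and p below 0.001. At half a standard deviation, it is plausibly meaningful to patients.

Because physicians chose the treatment, I'd consider whether age, comorbidity, education, distress or time since treatment could explain it. The imbalance would need to be large. As a rough illustration, if recently treated patients scored ten points lower and made up 20% of one group but 40% of the other, that would explain only two points. Everyone has recurrence-free stage IA disease, and frailer patients tend to be steered towards endoscopy, which would narrow the gap. Distress may partly result from the symptoms themselves. Meanwhile, reduced stomach capacity and altered emptying readily explain a surgical disadvantage.

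You could reasonably conclude that endoscopically treated patients report moderately better stomach-related quality of life, largely covering digestive symptoms and eating, and that keeping the stomach intact is the likeliest explanation. Report it as an association, alongside an estimate adjusted for demographics, comorbidity, hospital and time since treatment, which I'd expect to preserve most of the gap. The subscale also includes fatigue and worry, so use the individual items to target dietary and symptom support after gastrectomy.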